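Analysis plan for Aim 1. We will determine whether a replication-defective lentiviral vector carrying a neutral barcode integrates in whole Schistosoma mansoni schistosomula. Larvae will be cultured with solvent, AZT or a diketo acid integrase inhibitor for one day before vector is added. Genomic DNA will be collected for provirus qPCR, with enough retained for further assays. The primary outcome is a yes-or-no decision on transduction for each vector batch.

The conventional criterion is loss of signal under an antiretroviral, but it could make us discard working batches. Intact schistosomula can retain their full provirus signal under several drug classes, including compounds requiring no activation, even when sequencing supports integration. We therefore anticipate treated values near or above solvent values.

A batch will pass if it meets two conditions. First, DNase-treated active vector must give clearly more provirus than a matched dose inactivated at 65°C for two hours, with early and late cDNA near background in the inactivated group at 24–48 hours. Second, sequencing must recover authentic junctions. Reads must contain the vector end and at least 30 uniquely mapped host bases at mapping quality 30. After removing duplicates and merging sites within 250 bases, we will count separately those where the terminal CA directly meets host DNA.

The inhibitor arms will be exploratory. Because evidence for insensitivity is narrow, modest inhibition remains possible. We will check the same stocks in mammalian cells, which verifies the reagents without demonstrating activity inside worms.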